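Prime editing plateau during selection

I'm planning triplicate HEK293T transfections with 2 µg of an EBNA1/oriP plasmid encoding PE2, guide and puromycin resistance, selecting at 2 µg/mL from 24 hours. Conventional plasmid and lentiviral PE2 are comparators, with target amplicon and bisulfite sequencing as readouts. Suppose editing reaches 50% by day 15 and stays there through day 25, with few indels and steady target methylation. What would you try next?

I would re-transfect the plateaued pool with fresh PE2 and pegRNA, with a second arm adding a nicking guide (PE3b if the edit allows it). Use a fluorescent or different resistance marker, since the cells already resist puromycin, and sequence about a week later.

Edits are permanent, so an active editor should keep converting the remaining alleles. Ten flat days suggest that editing has largely stopped, and puromycin resistance does not guarantee adequate PE2 or intact pegRNA. If fresh delivery restarts editing, expression was limiting, which a continued rise with lentiviral PE2 would also support. If only the extra nick helps, resolution of the edit was limiting, and your low indel rate leaves room for that approach. If neither helps, check the unedited reads for a variant in the protospacer or PAM and redesign the pegRNA.

Could EBNA1/oriP be altering methylation across the genome? Changes at distant sites would not alter the sequence counted in your amplicon, and methylation at the target is steady, so this gives no reason to change vectors or delay the re-transfection.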